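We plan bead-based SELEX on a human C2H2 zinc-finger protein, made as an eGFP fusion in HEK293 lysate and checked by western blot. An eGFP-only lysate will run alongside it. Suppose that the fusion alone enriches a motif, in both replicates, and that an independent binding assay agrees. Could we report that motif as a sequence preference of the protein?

**Best answer:** The obvious concern is selection by the tag or beads, but your eGFP-only sample covers that.

A good band from a native host does invite overconfidence, because material can pass inspection and fail a harder test. Plant chromosomes, for instance, can look repaired in the first meiotic division and fragment in the second. Most zinc-finger lysates give no motif, however well they blot, which is why wheat germ extract, at about half, is the better starting point.

That problem costs people motifs, though, and your claim supposes a confirmed one. Much of your protein could be inactive without changing the answer. Source mainly affects whether a motif appears, and preferences agree when both lysate and cell-free protein work. Report it, with no need to remake the protein.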